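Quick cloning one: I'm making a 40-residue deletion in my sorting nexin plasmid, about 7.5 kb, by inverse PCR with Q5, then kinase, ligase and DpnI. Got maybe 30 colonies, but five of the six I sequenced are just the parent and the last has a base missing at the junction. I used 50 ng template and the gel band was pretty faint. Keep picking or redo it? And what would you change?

Redo it. A faint band and mostly parental colonies suggest that the PCR was weak and that some of your 50 ng of template survived DpnI.

Drop to 1 to 5 ng of template in 25 µl. Run 25 cycles with a 4 minute extension, using a gradient around the annealing temperature from NEB's calculator, and add GC enhancer if the region is GC rich. Only carry on once you have a clear band near 7.4 kb. Then digest separately with 1 µl of DpnI for one to two hours at 37°C, clean up, phosphorylate and ligate. Use fresh ligase buffer, since both enzymes need its ATP. Transforming a no-ligase control will show how much parent remains.

The missing base most likely came from a primer truncated at its 5′ end, which is what forms the junction. Check that your design isn't off by one, and order PAGE-purified primers if it recurs. If the PCR stays poor, redesign with 20 base overlaps and use Gibson assembly.

While that runs, you could screen the remaining colonies by PCR with primers flanking the deletion, as a 120 bp loss is obvious in a 400 to 500 bp product on a 2% gel. Sequence three or four positives, since the gel won't reveal a missing base, and get whole-plasmid sequencing on the keeper.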